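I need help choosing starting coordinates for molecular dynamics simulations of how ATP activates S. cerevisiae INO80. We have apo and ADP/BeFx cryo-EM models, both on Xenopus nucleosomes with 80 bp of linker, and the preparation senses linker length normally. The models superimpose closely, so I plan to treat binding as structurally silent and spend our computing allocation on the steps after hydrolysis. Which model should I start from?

Hold off on both, because they probably represent a ground state favored by frog histones. With yeast histones, expect sliding to be about 45-fold faster and the analog to close the ATPase lobes and unwrap more DNA. Linker sensing survives the mismatch, so it cannot vouch for your models. Remake the nucleosomes using yeast H2A, H2B and H3 plus your existing H4, confirm the acceleration on the same DNA, and solve both structures again. Simulate from those. Until then, "structurally silent" describes only the Xenopus substrate.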